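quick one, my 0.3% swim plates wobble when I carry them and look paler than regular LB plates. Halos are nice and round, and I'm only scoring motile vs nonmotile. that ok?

Yes, that's all fine. At 0.3%, the plates have about a fifth of the agar in regular LB plates, so they should wobble, and they usually look paler and clearer. If your recipe uses tryptone without yeast extract, that lightens them further. Round halos suggest that the gel set evenly and the cells are swimming through it, which is all you need for a yes or no score.

Carry them level and incubate them lid up, since soft agar can slide or tear when inverted. For the scoring itself:

- Stab a known motile and a known nonmotile strain alongside your samples, ideally on the same plate, stopping short of the plastic so cells don't spread underneath the agar.
- Call a strain motile if it makes a diffuse halo within the agar. Nonmotile strains stay as a dense spot at the stab.
- Read the plates once the positive control is obvious and before neighboring halos merge.
- Give negatives another day, on a separate plate if needed, and check that they grew at the stab, since slow growers can look nonmotile early on. A late flare from one side usually means a revertant or suppressor, so retest that strain from the original stock.

There's no need to change your recipe or repeat the plates you've already scored.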